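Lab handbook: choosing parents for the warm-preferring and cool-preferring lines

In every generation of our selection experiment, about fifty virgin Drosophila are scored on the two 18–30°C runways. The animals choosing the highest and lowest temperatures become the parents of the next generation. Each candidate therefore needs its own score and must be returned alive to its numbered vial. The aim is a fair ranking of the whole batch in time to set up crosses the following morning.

1. Run each candidate alone for three undisturbed minutes, because single flies settle about that quickly.
2. Read the temperature once where it sits. Tracking or waiting 10–20 minutes adds little.
3. Finish within two mid-afternoon hours, at 24–30 flies per runway. Preference rises through the day, so longer trials would put late-tested flies into the warm line.
4. Compare 3, 10 and 20 minutes on spare flies periodically, since evidence for the timing is limited and selection could change walking speed. Lengthen trials only for drift that matters.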